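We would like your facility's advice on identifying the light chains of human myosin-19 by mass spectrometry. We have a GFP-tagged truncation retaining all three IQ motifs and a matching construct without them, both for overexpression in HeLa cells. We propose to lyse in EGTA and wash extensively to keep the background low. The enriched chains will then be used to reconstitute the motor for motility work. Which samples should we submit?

Please send four kinds of sample: each construct processed in 1 mM EGTA, and each processed in 1 mM calcium. Calculate enrichment over the IQ-free construct within each buffer, and treat a light chain as a candidate if it is enriched in either one. Don't require it to appear in both.

Your present design would return RLC12B without enriching calmodulin, most likely because extensive washing strips weakly attached calmodulin. With calcium, you recover both. The omission matters, because the purified motor depends on calmodulin for full speed even in EGTA. Given excess calmodulin, it carries roughly two calmodulins and one RLC12B. Report your assignments for the truncated construct, since the composition in native tissue remains unsettled.

For reconstitution, express both chains with the heavy chain in insect cells and supply calmodulin while purifying. You must supply it again in the assay, where it approximately triples gliding speed. Calcium helps recovery but slows motility, and free RLC12B also holds back the calmodulin-supplemented motor. Set up the motility work in EGTA, adding 4 µM calmodulin and no further RLC12B.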